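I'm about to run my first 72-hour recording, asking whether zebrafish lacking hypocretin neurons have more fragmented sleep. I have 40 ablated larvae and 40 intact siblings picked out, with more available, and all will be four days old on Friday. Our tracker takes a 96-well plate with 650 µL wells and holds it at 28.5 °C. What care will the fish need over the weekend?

On Friday, fill each well to rim level, wipe the rims dry, and stick down optical qPCR film. Afterward, just monitor temperature and tracking from outside. It looks as though the fish would run out of oxygen, yet they tolerate this through day 7.

Use your spare larvae too, because some wells will trap bubbles that interfere with detection and must be excluded. Look for more on Monday.

Topping up an uncovered plate would still let salinity climb and plunge daily, a suspected but unproven reason for the feebler behavior reported in such plates. Check that intact siblings still swim vigorously on the final day.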